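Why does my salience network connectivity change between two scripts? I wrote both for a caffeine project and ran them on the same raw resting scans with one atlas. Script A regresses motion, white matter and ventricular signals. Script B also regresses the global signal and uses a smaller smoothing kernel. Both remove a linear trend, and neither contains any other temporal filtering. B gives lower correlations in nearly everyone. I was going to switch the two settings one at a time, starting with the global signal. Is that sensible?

Yes, go ahead. The time to distrust a list of settings is when you inherit processed files, since one pipeline's "filtered" output may just duplicate its unfiltered output. Then you would compare variants and spectra, and equalise filtering before blaming anything else. You started from raw scans, and neither of your scripts has a band-pass step, so there is no filter that could have run in one and been skipped in the other.

The global signal is a reasonable first candidate. Regressing it removes variance shared across the brain and usually shifts correlations downward. Less smoothing can also lower correlations, particularly between nearby regions.

Add global signal regression to A while keeping its kernel. Separately, give A the smaller kernel while keeping its regressors. In each version, apply z = arctanh(r), average your salience edges, and subtract each person's original A value. Compare those paired shifts with the full B minus A difference.

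Also calculate mean within-network minus mean between-network correlation. Lower correlations everywhere need not mean that the network has become less distinct.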